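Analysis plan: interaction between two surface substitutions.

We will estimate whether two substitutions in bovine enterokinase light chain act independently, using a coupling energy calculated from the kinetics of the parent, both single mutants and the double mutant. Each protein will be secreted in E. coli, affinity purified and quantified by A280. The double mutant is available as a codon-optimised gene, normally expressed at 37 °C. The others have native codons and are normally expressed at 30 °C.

Preparations of this enzyme can differ severalfold in apparent kcat with codon usage or expression temperature, despite active-site affinity purification. Such a difference could masquerade as coupling. All four proteins will therefore share one coding background and production protocol, with at least two independent preparations each and titrated active sites where feasible.

With k denoting kcat/Km, coupling energy is −RT ln[(k_double × k_parent)/(k_A × k_B)]. Because matched ratios can still reverse between conditions, we will claim an interaction only if it exceeds preparation scatter and persists at a second expression temperature.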